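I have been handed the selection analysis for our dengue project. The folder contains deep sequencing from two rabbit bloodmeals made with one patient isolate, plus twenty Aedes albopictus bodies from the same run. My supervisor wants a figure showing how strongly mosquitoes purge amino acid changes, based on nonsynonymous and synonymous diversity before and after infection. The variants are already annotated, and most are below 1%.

A quick figure could credit purifying selection with removing mutations that never existed. Blood may oxidize guanine, adding rare G>U calls to particular meals. Evidence for this is thin, so I will first compare all twelve substitution rates across meals and bodies, dividing Y bases at consensus X sites by depth there for each X>Y. If scattered G>U is elevated only in meals, I will substitute an unaffected meal or sequenced stock, or else exclude G>U at the affected frequencies everywhere. Then I will estimate selection with and without G>U.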